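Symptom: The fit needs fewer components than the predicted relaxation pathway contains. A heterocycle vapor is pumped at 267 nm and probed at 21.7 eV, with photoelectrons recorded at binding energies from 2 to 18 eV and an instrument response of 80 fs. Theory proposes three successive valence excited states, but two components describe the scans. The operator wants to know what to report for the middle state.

A slow intermediate can go undetected when removing its excited electron leaves a cation state that the probe cannot reach. This is a concern with low-energy probes and deep holes, particularly in triplets with no low-lying singlet counterpart.

Here the probe supplies 21.7 eV. Electron kinetic energy is roughly the probe energy minus the gap between the excited state and its correlated cation state, so even a 12 eV gap leaves nearly 10 eV. Such a band falls well inside the recorded window. Probe reach is not the cause, and another light source is unnecessary.

Proceed with the usual analysis for fast decay or overlapping bands. Fit separate binding-energy regions to sequential kinetics convolved with the 80 fs response. Look for a decay in one region matched by a rise elsewhere, and inspect the residuals for changes in band shape. If two components still suffice, report them and state that the middle state, if visited, is too brief or too overlapped to resolve. Give any upper limit on its lifetime together with the signal strength you assumed.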